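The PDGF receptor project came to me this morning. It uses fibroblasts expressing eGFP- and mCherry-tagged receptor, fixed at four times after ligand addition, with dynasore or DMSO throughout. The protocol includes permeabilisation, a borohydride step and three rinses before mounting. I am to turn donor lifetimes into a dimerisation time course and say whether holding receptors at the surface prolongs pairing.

Normally I would compare each sample with identically treated donor-only cells, but that cannot cancel light added by a drug. Dynasore is broadly fluorescent, and everything in this protocol could leave it spread through the mounting medium. I would measure approximately (1 − f)τcell + fτdrug, where f is its fraction of the photons. Expression and quenching both change f, so reference and sample would carry different errors. With eGFP liable to slide from about 2 ns towards 0.7, I could report spectacular pairing that never happened.

So I'll start with a pilot of bare wells, untransfected fibroblasts and donor-only fibroblasts, each fully processed with dynasore or DMSO. There is little evidence on how dose and washing affect this, so I need our exact conditions. I'll look in both unmasked channels for signal between cells and compare donor lifetimes. If dynasore fails, I'll propose dynamin knockdown.

For the time course itself, I'll add acceptor anisotropy with polarised donor excitation. I'll trust a lifetime drop when anisotropy drops with it.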